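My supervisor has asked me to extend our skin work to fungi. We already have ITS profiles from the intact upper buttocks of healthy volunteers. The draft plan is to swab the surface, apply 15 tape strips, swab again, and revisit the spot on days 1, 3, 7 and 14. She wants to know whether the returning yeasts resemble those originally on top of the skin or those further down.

The detail that stands out is that our only deep sample comes after strip 15. At this site, bacterial DNA is usually undetectable by then. If fungi thin out similarly, I would be measuring recovery against reagent contaminants, and every follow-up would look too far from baseline.

I need a reference shallower than the injury. About 10 strips suits bacteria, but the evidence is thin, labs disagree, and yeasts may differ. Anyone using these notes should test it as I will, with fungal qPCR after 0, 5, 10 and 15 strips, keeping the deepest level reliably above air-exposed swabs.

Assuming 10 holds, one buttock gets three separate 2 cm² patches at 0, 5 and 10 strips, each swabbed immediately. The other gets four wounds of 15 strips, left unswabbed until their assigned day. Revisiting one spot could wipe away the regrowth I want to measure.

I will then compare each follow-up with that volunteer's own surface and deep profiles and present both curves.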